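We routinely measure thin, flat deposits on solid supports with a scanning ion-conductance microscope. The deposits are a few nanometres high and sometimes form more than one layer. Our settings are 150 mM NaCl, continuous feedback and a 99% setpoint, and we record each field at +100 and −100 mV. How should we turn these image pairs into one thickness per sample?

A quick mean of each pair could be wrong by as much as the deposit's own thickness. The pipette rides highest over uncharged surfaces and lower over both positive and negative ones, even in this salt. A neutral deposit on a strongly charged support therefore stays too tall after averaging.

Subtract the levelled, aligned images first. With Δh = h(−100) − h(+100) in nm, the deposit's charge density minus the support's is about 5.8 Δh mC/m². A uniformly charged sample needs no correction.

Otherwise, measure steps between stacked layers that vanish in the difference image, because their standoffs cancel. Where there are none, use atomic force microscopy (AFM) at about 100 pN, or simulate the standoff d(σ, V) for your pipette with a Poisson–Nernst–Planck model. Fix the support's charge by matching bare-support approach curves at both biases, add the contrast, and calculate t = h(V) − d(σ_deposit, V) + d(σ_support, V).

Report both raw heights too. The model has been checked on few materials, so confirm its estimates by AFM.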